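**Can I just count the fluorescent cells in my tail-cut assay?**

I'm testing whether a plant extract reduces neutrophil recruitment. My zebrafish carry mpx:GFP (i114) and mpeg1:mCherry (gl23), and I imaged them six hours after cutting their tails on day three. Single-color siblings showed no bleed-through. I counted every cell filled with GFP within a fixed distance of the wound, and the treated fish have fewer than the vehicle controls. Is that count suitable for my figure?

**Best answer**

Yes, it is. These fish cause trouble when someone takes all the mCherry cells to be macrophages. Some neutrophils express gl23, and at this kind of wound they can account for around one in seven labeled cells, far more than with the opposite color pairing. A macrophage count has to leave out cells that are evenly filled with both colors.

You are measuring neutrophils, though, and you identified them by GFP. The correct neutrophil total is green-only cells plus double-positive cells, which is exactly what counting every GFP-filled cell gives you. Whether some also glow red has no effect on that number. By requiring GFP to fill the cell, you have also left out macrophages that only contain a swallowed green fragment.

Go ahead with the counts you have. Plot one point per fish, compare extract with vehicle, and give the effect size and its uncertainty. State the counting region and timepoint in the legend. There is no reason to rescore the red channel for this figure.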